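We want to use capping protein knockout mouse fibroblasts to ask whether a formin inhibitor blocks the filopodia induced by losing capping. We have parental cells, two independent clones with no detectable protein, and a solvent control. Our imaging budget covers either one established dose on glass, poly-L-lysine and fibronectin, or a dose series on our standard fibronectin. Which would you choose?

Most people would first ask about clonal quirks, but your two independent knockouts give you a check on those.

My concern is that you are testing an inhibitor in a setting that may itself inhibit. When the surroundings already hold a response near baseline, a drug has little left to remove, at any dose. Strong adhesion can do this to protrusions, probably by stretching the membrane until they cannot push it outward, although that explanation is untested here.

In your dose series, the coating would be acting before the drug arrived. Solvent-treated knockouts would have no more filopodia than parental cells. You could get a flat curve and decide that formins are dispensable, or doubt that the knockout induces filopodia at all.

Take the three surfaces. Fibronectin masks the filopodia phenotype of these fibroblasts, which fill with stress fibers and enlarged focal adhesions on it, whereas on bare glass or poly-L-lysine they attach poorly and form many filopodia. Make those two your main conditions, starting with 0.01% poly-L-lysine for 30 minutes followed by water rinses. Coat the comparison set with 20 µg/mL fibronectin for one hour.

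Put all three lines on each surface, with and without drug, at the same serum concentration. Fix gently, count from projected confocal stacks, and calculate knockout minus parental for each condition. Where the solvent controls show a clear excess, ask whether the drug shrinks it, and save any later dose series for that surface.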